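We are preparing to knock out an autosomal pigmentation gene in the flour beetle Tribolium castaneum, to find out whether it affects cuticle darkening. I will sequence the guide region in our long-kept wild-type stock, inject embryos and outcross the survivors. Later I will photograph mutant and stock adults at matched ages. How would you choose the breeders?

Confirm two intact gene copies in founder parents, outcross partners and controls. One supposedly wild-type cricket colony carries a null deletion in period, so check for something similar in your beetles. Homozygotes would mimic PCR failures, and heterozygotes should sequence cleanly. Two target alleles in an uninjected beetle, or fully verified parents, settle the matter at that site. Otherwise, run replicate target qPCR against a single-copy autosomal reference, normalized to a known two-copy beetle. Accuracy in your stock needs local validation. Retest ratios near 0.5 or zero at another exon, and choose breeders near 1.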